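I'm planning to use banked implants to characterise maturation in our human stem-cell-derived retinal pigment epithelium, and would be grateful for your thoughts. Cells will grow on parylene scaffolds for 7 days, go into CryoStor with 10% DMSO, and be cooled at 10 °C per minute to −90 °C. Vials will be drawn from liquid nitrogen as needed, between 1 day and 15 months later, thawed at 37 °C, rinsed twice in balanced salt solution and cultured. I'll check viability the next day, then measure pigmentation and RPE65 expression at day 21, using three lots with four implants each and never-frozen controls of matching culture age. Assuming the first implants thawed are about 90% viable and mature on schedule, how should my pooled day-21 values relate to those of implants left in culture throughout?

Your cells first have to get through freezing, and 10 °C per minute is faster than the usual rate for suspensions, so intracellular ice is a fair concern. However, serious injury would show up in the first thaws, and 90% viability the next day followed by normal maturation argues strongly against it.

Next comes storage. For pooling to mislead you, implants would have to change appreciably between one day and 15 months. At liquid nitrogen temperatures, well below the glass transition at roughly −125 °C, metabolism and diffusion have effectively stopped. Repeated warming during rack retrieval could do harm, but ordinary quick handling should avoid that. The damaging steps are cooling and thawing, which every banked implant goes through once.

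After thawing, the rinses remove DMSO and any loose cells. Those cells escape the viability count, and heavy loss would force survivors to divide, diluting pigment and delaying RPE65 expression. Maturation on schedule makes loss on that scale unlikely. Most of the pigment and RPE65 you finally measure will be made after thawing, since day-7 cells are still immature, and a day or so of recovery is small against three weeks.

I'd expect your pooled day-21 values to be close to those of continuously cultured implants of the same culture age, meaning 28 days on the scaffold if you count 21 from the thaw. There should be no meaningful trend with storage time, so pooling across it is reasonable, and your never-frozen controls will document the agreement.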